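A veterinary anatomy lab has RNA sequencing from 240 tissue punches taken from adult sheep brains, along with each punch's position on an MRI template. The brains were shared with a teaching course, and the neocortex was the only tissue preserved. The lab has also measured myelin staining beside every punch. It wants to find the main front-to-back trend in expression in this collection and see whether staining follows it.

Model each centered gene as xⱼ = bⱼy + noise, where y is standardized front-to-back position. Its covariance with y estimates bⱼ, so the weights are w ∝ Xᵀy and the scores are t = Xw.

Had deeper structures been sequenced, dropping them before estimating w could discard contrasts that clarify cortical gradients. This lab preserved only neocortex, so no such contrasts are being thrown away. The ordinary cortical fit is appropriate. Correct for animal, compute t from all punches, and regress staining on t, comparing it with position alone in held-out animals.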